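A template-switching assay is meant to count how often a reverse transcriptase jumps from one template to a second, judged by product length. But jumps to another copy of the first template can give similar lengths, inflating the count until the products are sequenced.

Plant biologists face a similar difficulty when looking for the hormone auxin in fungal extracts. Another metabolite can travel equally far on a chromatography plate, so they also check the spot's colour and its response to auxin's precursor. Distance travelled identifies neither product.

**Exercise**

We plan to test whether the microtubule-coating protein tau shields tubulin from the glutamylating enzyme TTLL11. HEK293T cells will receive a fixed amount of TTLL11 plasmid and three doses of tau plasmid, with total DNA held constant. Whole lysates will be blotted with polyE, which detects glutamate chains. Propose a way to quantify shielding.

**Solution**

Here too, one detection method sees several products, and any that travel near the target will be credited to it. The counterpart of the wrong jump or the false auxin spot is an unidentified TTLL11 substrate between α- and β-tubulin. It stays glutamylated when mutations weaken the enzyme's microtubule binding. It may therefore persist with tau too, in which case shielding would be underestimated.

Tubulin antibodies supply the evidence that sequence and colour supplied above. Resolve the subunits on a 10%, pH 9 tubulin-separating gel, and stain α and β on the polyE membrane. Never assume that the first band below α is β. Include the binding mutant I594W, which should lose tubulin signal and keep the middle band. Box all three bands separately, then compare β polyE per total tubulin across tau doses at similar TTLL11 expression, leaving the middle band out.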